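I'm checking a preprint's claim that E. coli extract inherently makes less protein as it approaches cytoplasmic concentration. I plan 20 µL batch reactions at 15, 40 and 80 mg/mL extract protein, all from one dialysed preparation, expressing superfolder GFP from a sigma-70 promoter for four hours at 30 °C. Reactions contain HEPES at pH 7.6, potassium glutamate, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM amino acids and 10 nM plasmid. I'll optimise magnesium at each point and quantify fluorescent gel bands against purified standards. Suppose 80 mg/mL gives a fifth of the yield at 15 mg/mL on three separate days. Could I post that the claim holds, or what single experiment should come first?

A fivefold drop on three days would be real, but does it belong to concentration itself? Magnesium binding by the extra ribosomes could depress yield, but I am optimising magnesium at each point. One dialysed preparation removes batch differences and most small inhibitors carried in with the extract. Gel bands avoid optical interference from thick lysate. GFP does need oxygen to mature, but dilution and handling in air should let much of any immature protein catch up, so that is a weaker suspect.

What does a ribosome have to work with over those four hours? At 80 mg/mL it is surrounded by more than five times the phosphatases, ATPases and amino acid degrading enzymes present at 15 mg/mL, all drawing on the same supplies. They consume substrate whether or not GFP is being made. Although 80 mM creatine phosphate sounds generous, it is finite, and spending it releases phosphate that binds magnesium. Optimising the starting magnesium cannot replace fuel or follow that drift. A living cell at this density continually imports nutrients and exports waste.

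The concentrated reaction could therefore start just as fast, or faster, and simply stop much earlier. If it made protein at the same rate for a fifth as long, I would get exactly this result, reproducibly. Slower diffusion in crowded extract could give it too, and one endpoint cannot separate them. Adding more creatine phosphate at the start would be ambiguous because it also adds salt and eventual phosphate.

I am confident that I could not post that the claim holds, though exhaustion remains only a risk. I would first run 15 and 80 mg/mL in small dialysis chambers against a large excess of complete feeding solution, beside batch controls, sampling from the first minutes through four hours. Recovery with feeding would point to supply or waste, while a rate that is low from the outset and stays low despite exchange would support the claim.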